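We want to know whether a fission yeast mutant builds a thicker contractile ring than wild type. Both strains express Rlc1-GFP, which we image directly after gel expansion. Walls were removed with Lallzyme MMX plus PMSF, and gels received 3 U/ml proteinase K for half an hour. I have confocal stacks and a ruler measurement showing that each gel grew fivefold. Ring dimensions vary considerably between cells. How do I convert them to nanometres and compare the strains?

A length in an expanded image equals the original length times the local expansion, and a cell matches its gel only when its proteins have been cut enough to move apart. Yours may not have been. With minimal proteinase K, a protease contaminant of Lallzyme appears to contribute to that cutting, and PMSF suppresses it. If a cell expands half as much as the gel, dividing by five makes its ring look half as thick as it was.

First compare cell widths and nuclear diameters with unexpanded cells of each strain. If they fall short of fivefold or look distorted, prepare both strains again.

1. Give cells 10 minutes in 3.2% paraformaldehyde with 0.1% glutaraldehyde, a PBS wash, and two washes in pH 5.8 citrate/phosphate with 1.2 M sorbitol.
2. Resuspend roughly 6 OD units in 1 ml of the latter with 100 mg/ml Lallzyme, checking your lot because 10 mg/ml is also reported. Allow two hours at 30°C, free of inhibitors. Preserve GFP by withholding detergent up to and throughout this step.
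3. Rinse twice in PBS/1.2 M sorbitol, add 0.1 mg/ml Acryloyl-X in that buffer overnight, and rinse.
4. Include 0.05% fresh glutathione during polymerization to limit radical damage.
5. Determine proteinase K's active fraction from casein digestion, using Folin reagent, tyrosine standards and absorbance at 660 nm.
6. Add a nominal dose of 3 U/ml divided by that fraction in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. After 30 minutes at 37°C, swell in water.

Once cellular and nuclear factors agree near five, divide ring thickness by that measured factor and compare strains across independent preparations. The inhibitor effect is known only qualitatively, from one laboratory, so let your own size checks decide which samples are usable.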